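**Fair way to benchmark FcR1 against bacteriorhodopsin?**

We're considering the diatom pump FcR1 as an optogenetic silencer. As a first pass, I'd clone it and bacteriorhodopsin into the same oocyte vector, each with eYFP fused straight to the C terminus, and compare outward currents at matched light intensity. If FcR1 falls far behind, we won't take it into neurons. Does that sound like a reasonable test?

**Best answer:** That design handicaps FcR1, whose oocyte current collapses or shrinks sharply with a direct C-terminal tag. Even unmodified, it can seem dead. Slotting the Kir2.1 trafficking signal in before eYFP revives it, and pairing that with an N-terminal targeting leader works best. Run untagged, directly tagged and Kir2.1 versions, all carrying the leader, in one batch with retinal and a proven bacteriorhodopsin construct. Whether tags matter equally in mammalian cells is still unknown, so recheck there later. For now, judge FcR1 by its best-performing version.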